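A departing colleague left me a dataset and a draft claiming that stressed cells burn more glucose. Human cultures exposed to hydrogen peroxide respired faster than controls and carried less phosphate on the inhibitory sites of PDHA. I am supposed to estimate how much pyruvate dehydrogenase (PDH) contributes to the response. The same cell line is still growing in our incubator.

What do these data actually measure? The extra oxygen could be supporting glutamine oxidation. The blot reports just one control on PDH, and peroxide engages another: it reversibly oxidizes Cys488, Cys586 and Cys618 of the DLAT subunit. That inhibition can outweigh dephosphorylation, so the draft probably has PDH moving the wrong way.

First, I need the enzyme's own rate. I will repeat the exposure at a fixed density and duration, isolate mitochondria with phosphatase inhibitors, and calculate treated activity over control activity, each normalized to protein. DTT or another reductant in the buffers could hide the loss, so I will read the recipes beforehand.

Next, I will feed carbon-13 glucose for five to ten minutes and divide labeled citrate by labeled pyruvate. A lower ratio would support reduced flux. I will also rerun respiration with and without a glutaminase inhibitor, expecting peroxide to lower it once glutaminase is blocked.

Not every group finds this inhibition. I will hold the claim until these checks show what our line does.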